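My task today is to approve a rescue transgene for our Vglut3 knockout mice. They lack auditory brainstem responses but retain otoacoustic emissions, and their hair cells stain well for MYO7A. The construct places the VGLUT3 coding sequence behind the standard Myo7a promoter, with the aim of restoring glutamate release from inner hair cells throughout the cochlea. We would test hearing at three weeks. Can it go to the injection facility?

I start by asking which cells have to express it. This promoter causes trouble when an experiment needs basal outer hair cells, or all outer hair cells evenly. It tracks just the canonical Myo7a isoform, and basal outer hair cells apparently get their MYO7A from a different transcription start.

Our rescue has to work in inner hair cells. The canonical isoform supplies most of their MYO7A, and the promoter is strong there. Silence in basal outer hair cells costs us nothing, so I will keep the design and send it for injection.

The ordinary checks on a new line still apply. At three weeks I will stain transgenic knockouts for VGLUT3 and MYO6, image the three turns with the same settings, and record both the proportion of positive inner hair cells and their VGLUT3 to MYO6 ratio. Then I will compare brainstem responses with those of knockout littermates lacking the transgene. Some apical outer hair cells may also express it, so I will avoid describing the line as exclusive to inner hair cells.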